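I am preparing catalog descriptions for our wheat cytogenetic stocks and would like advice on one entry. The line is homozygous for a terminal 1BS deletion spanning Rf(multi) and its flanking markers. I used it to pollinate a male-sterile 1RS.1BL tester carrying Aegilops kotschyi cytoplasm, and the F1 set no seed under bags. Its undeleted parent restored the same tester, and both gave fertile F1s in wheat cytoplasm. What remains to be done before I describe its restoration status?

Enter the stock as nonrestoring on the strength of the counts you have. A barren F1 calls for a backcross when the candidate still has the locus, since a good allele sometimes fails in that generation and performs normally in the next. Your deletion takes out the locus itself, so another generation has no Rf(multi) to bring back. The result agrees with the genotype, and the undeleted parent shows that this tester can be restored. List the deletion, tester, cytoplasm and seeds per spikelet, including the controls, and the entry is complete.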